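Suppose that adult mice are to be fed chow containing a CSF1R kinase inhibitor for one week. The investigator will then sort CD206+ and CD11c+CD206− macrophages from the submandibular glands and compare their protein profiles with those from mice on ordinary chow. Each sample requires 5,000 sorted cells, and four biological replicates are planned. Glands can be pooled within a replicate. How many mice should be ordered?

The order depends chiefly on how many cells of each subset survive treatment. Using untreated yields, or assuming that CD206+ cells will persist, could leave every sample short. Brief anti-CSF1R antibody treatment markedly depletes CD11c+CD206− macrophages in the adult mouse submandibular gland, while the CD206+ response ranges from relative sparing to marked loss depending on the laboratory. A kinase inhibitor may behave differently again, so allow for losing both and measure what happens.

1. Draft a budget in which only 5–20% of each subset remains. This range is a guess for planning purposes.

2. Feed three or four mice the intended chow for the full week. Give as many mice, matched for age and sex, the same diet without drug. They serve the purpose that isotype controls serve for an antibody.

3. Digest one gland per mouse and count both subsets by flow cytometry with counting beads. Record cells per gland. Macrophages account for most CD45+ cells here, so a subset can keep its percentage while its numbers collapse.

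4. Section the opposite gland and stain for IBA1 and CD163, which substitutes for CD206. Flow cytometry is reported to underrepresent CD206+ cells, making this second count valuable.

5. Call the diet selective for cell number only if both methods show that CD206− cells fall while CD206/CD163+ numbers hold. If both subsets decline, even unequally, tissue effects cannot be assigned to either alone.

6. For each subset, calculate mice per replicate as 1.5 × cells required ÷ sorted yield per treated mouse, rounded up. The factor of 1.5 provides a margin. Use the larger answer, since either subset could be limiting.

For this experiment, divide 7,500 by the lower of the two pilot yields, adjusted for sorting losses and for using both glands. Round up, multiply by four and order that many mice for the inhibitor group, sizing the control group from its own yields.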